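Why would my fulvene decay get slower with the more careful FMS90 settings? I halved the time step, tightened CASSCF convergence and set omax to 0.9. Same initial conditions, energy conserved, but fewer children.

My first suspect is omax, because a higher value isn't more careful. FMS90 uses it in two opposing tests. The child's overlap with its parent must exceed omax at the spawning point, and after back-propagation its overlap with existing basis functions must be below omax. At 0.9, the first test can reject good spawns, leaving fewer routes to the ground state and slower decay. Energy and norm conservation won't reveal those missing children. Going as low as 0.1 can lose them through the second test, so use 0.4 to 0.6.

The quickest check is to compare the spawn and failed-spawn logs at the first missing child, looking for too little overlap with the parent, then rerun that initial condition with only omax changed to 0.6. If the children and decay return, discard the 0.9 result as an artifact and keep your smaller step and tighter convergence. The range is empirical, so check that 0.4 gives similar populations.

If the spawn was never attempted, compare gaps, couplings and active orbitals up to that point. Tighter CASSCF may have found a different solution, in which case restart from the same verified orbitals, or removed spurious coupling spikes, in which case the slower decay is more credible.

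The time step is least likely, since smaller steps usually catch more of fulvene's narrow coupling peaks.

If it remains unclear, revert each change separately on three to five initial conditions, watching the norm, and lower the spawning threshold, csthresh, until the populations stop changing.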